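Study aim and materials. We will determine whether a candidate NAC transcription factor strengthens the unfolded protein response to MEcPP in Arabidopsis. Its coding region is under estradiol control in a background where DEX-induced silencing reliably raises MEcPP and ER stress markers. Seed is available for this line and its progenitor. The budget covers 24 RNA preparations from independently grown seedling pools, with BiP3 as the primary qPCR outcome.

Allocation. All pools will receive DEX. Six each will form the progenitor plus vehicle (A), progenitor plus estradiol (B), NAC line plus vehicle (C) and NAC line plus estradiol (D) groups. They will be treated together after germination.

Rationale. Group B takes priority over unstressed controls because estradiol can suppress BiP3 induction without any inducible transgene, while leaving silencing and MEcPP intact. Comparing only D with C could therefore hide a real enhancement. Support for this effect is narrow, so we will estimate it directly as B − A.

Primary analysis. Each pool will be scored as Ct(reference) − Ct(BiP3). From the group means, the NAC effect in log2 units is (D − C) − (B − A). We will report this two-way ANOVA interaction with its 95% confidence interval.

Checks and limits. We will verify comparable silencing and compare A with C for leakiness or insertion effects. We will make no claims about induction over baseline or NAC activity without stress. If estradiol nearly abolishes the progenitor's response, we will move to independent constitutive lines.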